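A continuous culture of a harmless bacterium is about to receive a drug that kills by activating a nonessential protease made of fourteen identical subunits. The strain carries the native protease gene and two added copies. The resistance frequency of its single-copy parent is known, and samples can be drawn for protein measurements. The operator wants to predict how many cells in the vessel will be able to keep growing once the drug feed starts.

With N cells and single-copy frequency f, requiring three independent mutations predicts Nf³ survivors. However, subunits mix. Suppose one locus supplies a fraction q of them and acquires an assembly defect. If mixing is random and one bad subunit spoils a complex, the active fraction is (1 − q)¹⁴, below 1% at q = 1/3. One mutation can thus suffice, so plan for roughly Nf survivors.

Estimate q from protein levels during exposure, because drug induction can make the native share overwhelming and its mutants the most resistant. This model is idealized, so check it with a pilot selection.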